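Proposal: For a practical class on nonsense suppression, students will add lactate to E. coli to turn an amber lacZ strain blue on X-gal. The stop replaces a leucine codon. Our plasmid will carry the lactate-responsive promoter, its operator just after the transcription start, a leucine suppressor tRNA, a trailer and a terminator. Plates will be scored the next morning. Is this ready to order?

Review: One usually asks whether the inserted amino acid will spoil the enzyme, but you are putting leucine back where leucine belongs.

My concern is that part of the switch becomes part of the product. An RNA that needs an exact end can be disabled by extra sequence, and removal by the host can't be assumed. Your tRNA will begin with operator RNA, which in this system can abolish suppression despite the presence of RNase P. Nobody knows why trimming is insufficient. Students would probably see two pale plates and decide that lactate induces nothing.

Please revise the order. Leave the operator in place and follow it with a hammerhead ribozyme, which restores activity by cutting immediately before the tRNA's first nucleotide. Its 5′ arm must pair with the tRNA's first several bases, and no spacer or restriction scar may separate ribozyme from tRNA. Retain your trailer and terminator, and try the plasmid with and without lactate before the class.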